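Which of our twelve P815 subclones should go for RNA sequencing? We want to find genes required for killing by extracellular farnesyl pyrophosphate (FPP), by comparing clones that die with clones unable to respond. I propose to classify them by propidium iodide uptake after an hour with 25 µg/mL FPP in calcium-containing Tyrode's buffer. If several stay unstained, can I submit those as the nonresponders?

Retest them first, or you may sequence responsive clones under the wrong label. Although P815 killing requires calcium, it can take severalfold more FPP in Tyrode's than in plain saline with calcium supplied last. Whether composition or timing explains this is unknown.

Expose washed clones and parental cells to 0–60 µg/mL FPP in calcium-free, low-potassium saline. After ten minutes, add CaCl₂ to 2 mM and follow staining for an hour. Alongside, titrate in Tyrode's and calcium-first saline, matching calcium and time with both reagents. Submit as nonresponders only clones that survive wherever parental cells die.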